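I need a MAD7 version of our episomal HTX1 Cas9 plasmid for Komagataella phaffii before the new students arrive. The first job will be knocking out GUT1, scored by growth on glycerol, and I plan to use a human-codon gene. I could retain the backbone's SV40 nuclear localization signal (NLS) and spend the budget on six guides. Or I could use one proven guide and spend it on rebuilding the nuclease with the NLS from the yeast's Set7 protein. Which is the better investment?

The first option tempts me because SV40 works well with Cas9 in this yeast. But human-codon MAD7 with SV40 gives few or no GUT1 mutants on this kind of vector, and the same gene with Set7 edits far better. Six guides would all be paired with the same poorly performing construct. The money should go into the rebuild.

I'll put the Set7 NLS on the C-terminus, remove SV40, and use Inscripta's E. coli guide scaffold.

Next I have to settle which DNA to order, since "human-codon" covers many different genes. With Set7 in place, I could still get anything from about a fifth to nine-tenths of colonies edited, depending on the optimization. I'll find a sequence that already edits well with Set7, copy it base for base, and switch off the vendor's reoptimization. If I can't get one, I'll order several versions and compare them. I won't substitute K. phaffii codons, as those genes can fail with Set7 even when they edit with SV40.

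For the check, I need the same gene with SV40 as a control. Both plasmids get the proven GUT1 guide, with its TTTN PAM. I'll transform 100 ng of each on the same day, pick about 40 colonies from each at random, and patch them onto 1% glycerol minimal plates and YPD. Poor growth on glycerol with normal growth on YPD counts as a mutant.

If Set7 is far ahead, I keep it. If both are high, the NLS isn't limiting with this guide. If both are low, I look at the coding sequence, the scaffold and guide expression.

The students will have to check their own targets, because a good GUT1 score doesn't ensure editing elsewhere. Today I'll track down the validated sequence and order the Set7 build.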